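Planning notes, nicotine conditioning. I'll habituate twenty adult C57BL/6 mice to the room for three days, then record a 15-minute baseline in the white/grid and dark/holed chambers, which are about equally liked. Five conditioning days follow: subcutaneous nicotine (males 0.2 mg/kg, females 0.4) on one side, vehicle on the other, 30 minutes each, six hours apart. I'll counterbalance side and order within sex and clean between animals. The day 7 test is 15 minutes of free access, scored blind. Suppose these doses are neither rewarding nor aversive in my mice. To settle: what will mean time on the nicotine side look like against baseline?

With no reward or aversion, time on the nicotine side should stay near baseline. Could five days of injections, handling and confinement shift preference by themselves? To move this mean, they would have to favour or penalise the nicotine-paired side specifically. But each chamber is paired with five injections and five 30-minute confinements, and counterbalancing spreads any time-of-day effect evenly. If the mice drift towards the dark chamber, half gain nicotine-side time and half lose it. Nor is there an initially disliked side to rebound through familiarity.

So the expectation holds. Individuals will move both ways, but the mean will match baseline within sampling noise, at roughly 450 of the 900 seconds.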